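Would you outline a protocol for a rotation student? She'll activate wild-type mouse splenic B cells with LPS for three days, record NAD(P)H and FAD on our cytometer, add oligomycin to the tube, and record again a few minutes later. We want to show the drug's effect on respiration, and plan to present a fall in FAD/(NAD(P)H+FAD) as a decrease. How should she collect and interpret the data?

Both readings come from the same wild-type cells only minutes apart, which makes your interpretation the right one. The ratio can point the wrong way when activated B cells carrying a chronic defect, such as impaired mitochondrial DNA replication, are compared with controls. That comparison gives different results in different labs and has to be checked locally. Your student is measuring acute inhibition in healthy activated cells, so she can proceed as usual.

1. Activate the B cells with 10 µg/ml LPS for 72 hours.
2. Wash them into glucose-free assay medium and equilibrate for 45–60 minutes at 37 °C and 5% CO2.
3. Run the cytometer with the sample at 20–22 °C. Use 355 nm excitation, with a 450/50 filter for NAD(P)H and a 560/40 filter for FAD.
4. Gate live, single blasts, keeping any stains out of the two autofluorescence channels. Set the detectors so that the NAD(P)H signal has room to rise, and record the baseline.
5. Add oligomycin to 10 µM, mix gently, and record again after a few minutes. Keep the same detector settings and scatter gate, so that both readings describe comparable cells.
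6. Take the median of each channel at each time, and calculate FAD/(NAD(P)H+FAD). Subtract the baseline ratio from the treated ratio to get the change for that culture.

Oligomycin blocks ATP synthase, which slows electron transport and the oxidation of NADH. NADH then accumulates, so NAD(P)H fluorescence rises and the ratio falls. Each tube supplies its own baseline, with the same genotype, activation history and medium on both sides of the comparison.

Have her plot the before and after values as connected pairs, and present the fall in the ratio as the decrease in respiration caused by oligomycin.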